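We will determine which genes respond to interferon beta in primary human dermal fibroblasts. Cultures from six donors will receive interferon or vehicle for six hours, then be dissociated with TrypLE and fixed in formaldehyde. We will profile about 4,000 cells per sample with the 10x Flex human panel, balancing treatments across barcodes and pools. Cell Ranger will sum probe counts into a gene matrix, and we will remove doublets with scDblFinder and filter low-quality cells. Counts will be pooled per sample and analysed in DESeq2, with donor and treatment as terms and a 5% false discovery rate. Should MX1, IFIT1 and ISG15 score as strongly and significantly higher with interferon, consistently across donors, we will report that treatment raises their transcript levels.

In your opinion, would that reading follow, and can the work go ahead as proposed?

The proposed claim concerns transcript abundance, so the question is whether anything besides interferon could produce a strong, consistent rise in these three genes. Dissociation is one candidate, because cells remain alive in TrypLE and can mount a stress response. However, brief handling mainly induces immediate early and heat shock genes, and both arms receive it. It is unlikely to mimic six hours of interferon signalling in the treated arm alone.

The probe chemistry also deserves thought. Flex counts ligated probe pairs, and genes differ in probe number and hybridisation efficiency, so summed counts are imperfect for comparing one gene with another. Here each gene is compared with itself using the same probes, and those differences largely cancel. Cross-hybridisation within the IFIT family is limited by the need for two adjacent probes to bind and ligate. Genes absent from the panel will be missed, which limits the wider response list without undermining a positive result.

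Pooling could introduce barcode effects or let a little signal from treated cells leak into controls. Balancing treatments across barcodes and pools addresses the former, while leakage would tend to shrink the difference. Filtering could remove some responding cells, but six hours of interferon beta should cause little fibroblast death, and selective loss could hardly create a large induction across six donors.

Finally, a broad response might distort normalisation. DESeq2 estimates size factors from median ratios, which tolerate a minority of strongly induced genes, and any residual shift should be small beside the expected rises of roughly tenfold or more. Summing counts per sample and including donor also correctly reflects the paired design.

None of these risks is likely to overturn the reading, and the work can go ahead as proposed. Strong, significant and consistent increases would support, with high confidence, the statement that interferon beta raises MX1, IFIT1 and ISG15 transcript levels in these fibroblasts at six hours.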